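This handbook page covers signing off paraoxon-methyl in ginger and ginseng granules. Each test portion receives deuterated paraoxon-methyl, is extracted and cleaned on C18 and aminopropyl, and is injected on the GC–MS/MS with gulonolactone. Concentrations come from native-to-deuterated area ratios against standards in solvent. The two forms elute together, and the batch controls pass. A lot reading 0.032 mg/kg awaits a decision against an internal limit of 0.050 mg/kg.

Hastily doubling this result to 0.064 mg/kg would put a compliant lot on hold. Sign it off as follows.

1. Identify how the number was calculated, because that determines whether it needs further work. When uncompensated responses are compared with solvent standards, paraoxon-methyl and fenchlorphos oxon in herbal extracts can appear at roughly half their real concentration. Gulonolactone in every vial does not rule this out. Together with the matrix it may even cause the loss, although the mechanism is unproven.
2. Note that this procedure uses the ratio to a coeluting labelled analogue. Whatever lowers the native signal lowers the deuterated signal in proportion, so the ratio is preserved and solvent standards are appropriate.
3. Review the batch controls in the ordinary way, since a label does not replace routine quality control. They pass here, so no extra injections are needed.
4. Enter 0.032 mg/kg without adjustment and mark paraoxon-methyl as compliant. Judge the remaining pesticides on their own validation, because this label vouches only for its native counterpart.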